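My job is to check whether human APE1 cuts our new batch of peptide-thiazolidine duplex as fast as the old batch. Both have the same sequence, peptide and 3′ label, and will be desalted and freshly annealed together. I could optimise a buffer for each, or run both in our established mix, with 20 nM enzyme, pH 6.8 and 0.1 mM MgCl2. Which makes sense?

Two preparations judged under one inherited setting make me wary, since the setting may favour one. In grid-cell analysis, merely changing which moments are sampled can reverse whether recordings or simulations show the clearer pattern. And with APE1, pH 7.5 and 10 mM magnesium suit plain abasic sites while making this adduct look resistant.

But such bias requires candidates with different optima. Mine are the same molecule, so there is no second optimum to find, and our mix already supports its incision. Separate buffers would only introduce a difference.

I'll run both batches side by side in the established mix at 30°C, sample over 40 minutes as usual, and compare how fast the adduct bands decline.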